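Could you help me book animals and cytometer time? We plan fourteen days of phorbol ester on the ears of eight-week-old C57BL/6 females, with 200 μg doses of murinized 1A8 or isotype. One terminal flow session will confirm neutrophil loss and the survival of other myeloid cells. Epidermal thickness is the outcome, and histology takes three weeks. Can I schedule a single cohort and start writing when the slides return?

Your calendar assumes that a tool meant to take something away adds nothing. Animals respond to interventions, though, and a bystander population can become larger. A check for survivors will pass that animal, even though it now differs from its control in two ways.

For you the bystanders are monocytes, which are inflammatory cells too. More of them might conceal a real neutrophil effect or generate a difference themselves, so whichever result the slides gave, you might have nothing firm to write. Murinized 1A8 can raise monocytes in both blood and phorbol-treated skin despite complete neutrophil depletion. The evidence is limited, and neither the reason nor the usual size is known.

Book the cytometer for baseline, 24 hours after every dose and just before each redose, plus ears on day fourteen. Gate without Ly6G, taking monocytes as CD115-positive in blood and Ly6C-high in skin, and obtain absolute counts. If depleted-to-control monocyte ratios sit near one with tight intervals, one regimen will do. A wide interval won't establish that.

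Also reserve a provisional second cohort. If monocytes rise, use it to repeat with rat 1A8 and its own inflamed isotype group, counting both populations again. Rat antibody can deplete poorly in C57BL/6 mice and may not always spare monocytes, so allow time for genetic neutropenia, with the same checks, before you fix a writing date.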